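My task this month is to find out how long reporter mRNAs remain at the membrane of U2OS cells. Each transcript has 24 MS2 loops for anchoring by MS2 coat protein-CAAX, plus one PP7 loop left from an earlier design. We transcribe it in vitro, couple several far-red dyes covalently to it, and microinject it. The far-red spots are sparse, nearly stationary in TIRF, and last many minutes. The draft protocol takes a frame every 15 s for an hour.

I will keep the 15 s interval and use ordinary tracking. It samples a process lasting many minutes well and spares the dyes.

The PP7 loop made me pause, because slow imaging misleads when the signal comes from a fluorescent coat protein on a single loop. In live cells that protein leaves within seconds and is replaced, so an apparently continuous track can be a succession of molecules. That would call for sub-second frames. Here, however, the dyes are covalently attached to the transcript I am following. Nothing has to bind the PP7 loop for me to see it, and individual anchor proteins can exchange without changing which RNA carries the signal.

I will link spots by position, allow an occasional missed frame, and plot a survival curve, treating tracks still present at the end as censored. I will estimate bleaching on immobilised labelled RNA under the same illumination. The result will be reported as time at the membrane, since either release or degradation could end a track.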